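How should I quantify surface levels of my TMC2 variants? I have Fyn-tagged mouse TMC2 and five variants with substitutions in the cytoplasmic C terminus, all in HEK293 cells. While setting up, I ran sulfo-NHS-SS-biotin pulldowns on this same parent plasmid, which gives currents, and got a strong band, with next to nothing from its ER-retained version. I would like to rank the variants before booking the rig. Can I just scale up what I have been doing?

Yes. Biotinylation misleads when a protein has no accessible extracellular lysines, or when variants change their accessibility. Mouse TMC1 labels weakly despite reaching the surface, probably because its lysines are out of reach, and it calls for membrane marker colocalization plus fractionation. However, your exact TMC2 parent already labels well above its retained control, and your substitutions leave the extracellular loops untouched. The ordinary assay fits.

1. Transfect the parent, the retained version and all five variants in parallel. Add a parent dish that will receive no biotin, to reveal nonspecific binding to the beads.

2. Wash healthy cells with ice-cold, amine-free buffer such as PBS with calcium and magnesium. Keeping them cold limits endocytosis.

3. Apply freshly dissolved reagent under the conditions that worked in your pilot. A typical choice is 0.5 mg/mL for 30 minutes on ice.

4. Quench with 100 mM glycine in cold PBS and wash thoroughly, so that leftover reagent cannot label internal proteins at lysis.

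5. Lyse in detergent with protease inhibitors, clear the lysates, and save a measured portion of each as input.

6. Incubate equal amounts of protein with excess streptavidin beads, wash, and elute in reducing sample buffer. Avoid boiling, which can aggregate multipass proteins.

7. Blot inputs and eluates within the linear detection range. Probe for TMC2, for Na/K-ATPase to check recovery, and for a cytosolic protein to detect leaky cells.

8. Divide eluate signal by input signal, correcting for the fractions loaded, and express the result relative to the parent. Report the surface signal itself too, since an efficiently delivered variant may still be poorly expressed.

9. Repeat with independent transfections and rank the means, treating gaps smaller than replicate variation as ties.

Then take your best variants to the rig, remembering that more surface protein does not guarantee more current.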